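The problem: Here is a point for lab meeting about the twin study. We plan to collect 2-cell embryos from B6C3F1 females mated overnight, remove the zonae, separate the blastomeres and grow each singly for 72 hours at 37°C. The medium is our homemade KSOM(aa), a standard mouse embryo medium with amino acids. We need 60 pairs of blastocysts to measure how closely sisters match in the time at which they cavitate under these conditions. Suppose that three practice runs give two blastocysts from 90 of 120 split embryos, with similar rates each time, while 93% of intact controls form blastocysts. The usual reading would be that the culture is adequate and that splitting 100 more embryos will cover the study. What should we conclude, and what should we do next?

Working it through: The practice runs yielded complete pairs from 75% of split embryos, so another 100 should give about 75 pairs. Ordinary sampling variation is four or five pairs, rising to about six once uncertainty in the practice rate is included. The target of 60 lies roughly two and a half standard deviations below expectation. Similar rates across three runs argue against a large batch effect eroding that margin.

The handling could still be doing unintended harm. Zona removal and separation expose membranes to chemical and mechanical stress, and single culture deprives each half of factors supplied by neighbours. However, if halves developed independently at the intact rate of 93%, about 86% of pairs would succeed. The observed 75% corresponds to about 87% per half on the same assumption, a modest cost that is already built into the yield. Stickiness and losses during transfer are included too.

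Homemade medium could carry impurities, and its amino acids can release ammonium at 37°C. Either might alter developmental pace without preventing blastocyst formation. That would matter for a claim about timing in the mother, but the question concerns sisters under these particular conditions, and both intact and split embryos develop well in them.

Overnight mating leaves fertilisation time uncertain. Sisters share that time, so it cancels from the difference between their cavitation times, although it contributes to the spread between pairs. Half embryos also have fewer cells, but it is established mouse biology that cavitation follows developmental age much more closely than cell number. The practice runs confirm directly that 72 hours is long enough for most pairs.

Finally, requiring two blastocysts excludes pairs in which one sister fails. This would bias a claim about equal developmental potential, but the stated measurement needs two cavitation times and is defined for successful pairs from the outset.

The usual reading holds. The culture is adequate for this purpose, and reaching 60 pairs is very likely. The next step is to split the 100 embryos using the practised protocol unchanged.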